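Antibody staining is meant to show whether a patient's cells contain the copper pump ATP7A. It works mainly when the pump is concentrated in the Golgi, so an abundant but dispersed variant can look absent. Any test that needs its target arranged a certain way can miss it.

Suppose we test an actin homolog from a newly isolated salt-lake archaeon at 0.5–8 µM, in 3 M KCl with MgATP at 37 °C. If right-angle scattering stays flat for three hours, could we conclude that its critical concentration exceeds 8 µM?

This signal also depends on arrangement, so real material may go unseen.

| | Staining | Scattering |
|---|---|---|
| Sought | Pump | Polymer |
| Also needed | Golgi localisation | Probably large assemblies |
| False verdict | Degraded | Unassembled |

We might therefore overestimate the critical concentration. One haloarchaeal actin pellets with ATP yet scatters undetectably without a crowding agent, which is reason to check this relative.

Incubate with 2.5 mM MgATP for three hours, spin at 436,000 × g for 30 minutes, and measure the pellet. Then pilot scattering with and without 17.6% PEG 8000, including ADP and protein-free controls. If PEG reveals an ATP-dependent signal, read the series in it at three hours. Compare the breakpoint with the PEG-free pelleting value, because crowding can shift it.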